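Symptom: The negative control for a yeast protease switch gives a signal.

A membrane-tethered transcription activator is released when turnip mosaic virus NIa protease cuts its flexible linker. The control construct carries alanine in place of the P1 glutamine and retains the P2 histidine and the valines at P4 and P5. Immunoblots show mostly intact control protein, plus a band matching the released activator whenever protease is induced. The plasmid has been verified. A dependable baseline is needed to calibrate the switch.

Likely cause: The substitution may have created a neighboring site. NIa strongly favors valine at P4 and a small residue at P1′, and it sometimes accepts a P1 other than glutamine. With a second valine at P5, the introduced alanine can serve as P1′ for a cut just after the histidine. The products would look normal on a gel.

Corrective steps:

1. List the control's residues from P8 through P3′.
2. Renumber them for cuts one and two residues to either side. One step upstream, the former P5, P2 and P1 become P4, P1 and P1′, respectively.
3. Mark every register combining a P4 valine with alanine, serine, glycine or threonine at P1′, whatever occupies P1. Asparagine at the new P6 or a basic residue at the new P2 strengthens the suspicion.
4. Because this linker qualifies in the upstream register, replace both the original P2 and P1 with alanine. Scan again for sites created by the second alanine. The upstream valine and small P1′ remain, but the histidine that probably served as P1 is gone.
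5. Run the original, single and double constructs side by side with active and catalytically inactive protease. Put a tag on each end, since one product may be degraded.
6. Accept a control only if neither tag reveals protease-dependent fragments. A strong intact band is compatible with partial cleavage. Separately expressed halves make useful size markers, although locating the cut requires terminal sequencing or mass spectrometry.

Limits: The shifted cut has not been mapped, and support for the remedy is narrow and comes from plant expression. Verify it in yeast before calibrating. Protection against plum pox protease is unestablished, and a switch built on tobacco etch virus protease must be scanned with that enzyme's own preferences.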